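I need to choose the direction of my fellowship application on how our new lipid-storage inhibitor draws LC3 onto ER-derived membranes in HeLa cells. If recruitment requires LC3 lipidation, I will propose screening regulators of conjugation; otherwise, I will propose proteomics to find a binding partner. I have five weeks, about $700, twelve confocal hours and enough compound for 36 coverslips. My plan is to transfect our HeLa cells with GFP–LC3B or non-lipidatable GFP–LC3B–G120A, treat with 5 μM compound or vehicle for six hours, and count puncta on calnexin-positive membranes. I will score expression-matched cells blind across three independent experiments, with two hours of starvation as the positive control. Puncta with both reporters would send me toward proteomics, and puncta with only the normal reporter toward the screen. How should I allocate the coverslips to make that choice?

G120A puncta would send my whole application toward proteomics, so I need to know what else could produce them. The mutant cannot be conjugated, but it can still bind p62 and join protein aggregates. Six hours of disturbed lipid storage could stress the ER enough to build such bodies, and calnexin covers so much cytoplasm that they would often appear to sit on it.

A p62 costain can flag those bodies, but the opposite result needs the same scrutiny. Would a diffuse mutant really show that lipidation is required? It shares the cell with native LC3 that can still be lipidated. If a binding partner favors that form, G120A might be crowded out even though it could be recruited in its absence. To test a requirement, I need to remove lipidation from the whole cell.

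I will request established ATG5 knockout HeLa cells and their parental line now, and verify by immunoblot that the knockout makes no LC3-II. Two lines, two reporters and three treatments, namely vehicle, compound and starvation, make twelve coverslips per experiment. Three experiments use 36, with twenty confocal minutes each. I will compare every combination with its own vehicle, since knockouts accumulate p62.

Recruitment of both reporters to ER membranes in the knockout will send me to proteomics, whatever G120A does in the parent. I will choose the screen if recruitment is confined to the normal reporter in parental cells.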